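A hasty reader, seeing two standard reporter genes unchanged in a long-lived worm, would declare their regulator, DAF-16, uninvolved. Yet a sensory mutant can need DAF-16 for its longevity while inducing neither gene. The changes lie mostly among genes that DAF-16 turns down, and nobody knows why.

The difficulty reaches well beyond worms. If we accept just one consequence of a process as proof of it, we miss every instance that unfolds differently.

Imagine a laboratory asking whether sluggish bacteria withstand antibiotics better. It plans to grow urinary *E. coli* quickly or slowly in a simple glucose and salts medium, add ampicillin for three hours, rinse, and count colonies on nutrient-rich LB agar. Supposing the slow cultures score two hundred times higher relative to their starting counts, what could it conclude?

Once again a single consequence is standing in for the thing itself, so its absence may mislead. Survival corresponds to the regulator's activity, and the colony to the reporter genes. The cases share only this logic, and the details have to come from microbiology. Rich plates can reveal as few as about one in fifty survivors from fast cultures, probably because injured cells die on transfer, yet reveal nearly all from slow ones. Those figures rest on one strain, but they mean that a spectacular advantage could be a modest one.

The laboratory could claim only a difference in colony recovery. To measure survival, it should dilute washed cells in their own treatment medium without the drug, in at least three tenfold series reaching sterility. Once no more wells turn cloudy, which may take six days, the pattern gives a "most probable number" to divide by its pretreatment counterpart. Plates should be trusted only after matching that count at each growth rate separately.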